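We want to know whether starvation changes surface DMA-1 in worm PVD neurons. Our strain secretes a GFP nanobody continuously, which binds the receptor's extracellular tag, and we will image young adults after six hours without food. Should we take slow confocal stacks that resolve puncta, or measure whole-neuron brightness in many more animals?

Take the stacks, because your label has hours to relocate and is never washed away. A durable marker can end up far from what it supposedly identifies. Natural killer cells, for instance, acquire CD3 by touching T cells and are then mistaken for them.

Your nanobody follows DMA-1 into endosomes, so total brightness would overstate surface receptor. If starvation merely slowed uptake, you might report surface loss.

This reporter marks receptor that has been outside at some time, and much of its light probably comes from within, despite acidity and degradation. Blocking endocytosis through AP-2 loss actually dims PVD. In fed animals, first compare summed punctate and diffuse green, checking puncta against RAB-7 for endosomes and AP-2 for surface clusters. Then report each pool separately in both conditions.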